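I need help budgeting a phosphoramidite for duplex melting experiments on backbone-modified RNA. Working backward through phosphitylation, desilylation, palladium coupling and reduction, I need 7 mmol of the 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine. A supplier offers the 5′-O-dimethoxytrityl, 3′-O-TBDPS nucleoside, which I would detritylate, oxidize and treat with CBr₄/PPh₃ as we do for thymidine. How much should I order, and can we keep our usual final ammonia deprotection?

Order about 25 mmol, and add benzoyl chloride to the purchase. As written, your route could lose nearly everything to an intractable polar product, perhaps a uracil–aldehyde adduct. Protect N3 with benzoyl chloride and diisopropylethylamine in pyridine while the trityl is still attached, and only then detritylate, oxidize and olefinate. Expect to keep roughly two thirds through the first pair of steps and half through the second. That means 7/0.35 = 20 mmol, plus a pilot and reserve. Carry the benzoyl through to the oligonucleotide, where your ammonia treatment will remove it.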